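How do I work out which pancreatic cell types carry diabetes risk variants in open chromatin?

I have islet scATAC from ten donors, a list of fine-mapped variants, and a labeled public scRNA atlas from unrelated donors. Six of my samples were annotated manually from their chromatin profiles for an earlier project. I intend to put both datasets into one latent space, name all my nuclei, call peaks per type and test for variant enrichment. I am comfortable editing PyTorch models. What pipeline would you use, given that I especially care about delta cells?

Best answer:

Spend your effort on the naming step. Delta cells are scarce, so even a small fraction of beta cells assigned to them can make beta peaks, and their variants, look like delta biology.

The obvious model edit is a linear head that predicts atlas labels from the latent layer. Leave it out by default. It rarely improves ATAC labeling, and in GLUE you should expect it to cost accuracy even for types both datasets contain. It can also make ATAC-only populations harder to spot from their uncertainty. One unproven explanation is that it organizes the space around RNA distinctions that chromatin does not follow. A tidier RNA plot is therefore no evidence of success.

1. Run GLUE without labels, using gene counts, peak counts and its prior graph of peak–gene links. Do not binarize the matrices.
2. Freeze the embedding. Assign each nucleus by a vote among its 30 closest atlas cells, and flag split votes.
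3. Score the manually annotated nuclei of shared types. Balanced accuracy is the average, over types, of correctly labeled nuclei divided by all nuclei of that type. Also check what fraction of predicted delta cells were manually called delta.
4. If you still want the head, train with L = original loss + λ × RNA cross-entropy. Include λ = 0, and reuse the same seeds and voting rule. Pick λ on three annotated donors and evaluate on the remaining three. Accept it only if it beats zero by more than the spread across runs.
5. Call peaks per type from the final assignments, then test variant overlap against matched background variants. Repeat without the flagged nuclei to see whether the delta result holds.

This advice describes an average tendency for simple added classifiers. Some methods, notably scDML, can benefit, and tuned weights or other schemes may differ. Step 4 tells you what happens in your islets.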